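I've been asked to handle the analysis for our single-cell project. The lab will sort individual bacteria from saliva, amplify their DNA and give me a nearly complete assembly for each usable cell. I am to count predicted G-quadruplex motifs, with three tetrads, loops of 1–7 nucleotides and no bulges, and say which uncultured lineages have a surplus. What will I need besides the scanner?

Apparent motif enrichment in oral bacterial genomes usually depends on scale: only around a fifth of genome-wide calls withstand preserving composition within 1-kb windows. I should anticipate that with single cells too.

So I need two sets of dinucleotide-preserving shuffles, one per contig and one per 1-kb window, with counts tested against each. If a surplus disappears, I can't infer chance origin or tell diffuse G-rich background from repeats and clusters. I'll hand over both results, mark recurring motifs wherever there's a surplus, and describe vanished surpluses as shared with the surrounding DNA.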